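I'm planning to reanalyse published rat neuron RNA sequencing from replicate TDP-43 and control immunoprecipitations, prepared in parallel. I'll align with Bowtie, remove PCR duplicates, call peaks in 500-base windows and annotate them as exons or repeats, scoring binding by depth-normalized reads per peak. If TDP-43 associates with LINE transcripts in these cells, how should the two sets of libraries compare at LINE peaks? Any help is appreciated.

The obvious worry is that abundant LINE RNA, amplification and ambiguous alignment could pile reads onto repeats whichever protein was pulled down. Those effects should act similarly on libraries prepared in parallel and analysed identically, so they would create peaks in both. To mimic binding, they would have to favour TDP-43 consistently across replicates. A very sparse control could distort the ratios after duplicate removal, but nothing here suggests that, and the retained read counts will reveal it.

What the control cannot reveal is why a LINE sequence came down. TDP-43 binds long introns, which often contain LINE fragments, so some peaks may reflect host pre-mRNA. That affects whether you can attribute a particular peak to an independent LINE transcript, but it would not remove the enrichment from real association. Strand and flanking coverage will help distinguish the two.

If TDP-43 associates with LINE transcripts, its libraries should show reproducibly more depth-normalized reads at LINE peaks than the controls, with most differential LINE peaks favouring TDP-43. Controls will still have some reads there, and not every LINE will be enriched. Retain multimapping reads under the same rule in both sets so that young LINEs remain represented.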